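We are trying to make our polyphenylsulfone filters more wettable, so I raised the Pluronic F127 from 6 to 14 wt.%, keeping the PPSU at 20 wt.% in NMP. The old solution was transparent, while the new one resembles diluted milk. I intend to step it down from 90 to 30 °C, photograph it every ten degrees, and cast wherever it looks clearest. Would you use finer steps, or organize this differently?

Finer steps would find nothing. The extra F127 has pushed the demixing temperature below 20 °C, and everything from there to NMP's boiling point is two-phase.

Finish any heated degassing, then cool the closed flask to roughly −16 °C. The required time isn't known, so compare aliquots, starting with an overnight hold. Bring it back only to room temperature, still closed. Any gel should relax into a transparent, metastable liquid that separates slowly enough to cast. Use it straight away with an unheated plate and blade, because rewarming risks bringing the milkiness back.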